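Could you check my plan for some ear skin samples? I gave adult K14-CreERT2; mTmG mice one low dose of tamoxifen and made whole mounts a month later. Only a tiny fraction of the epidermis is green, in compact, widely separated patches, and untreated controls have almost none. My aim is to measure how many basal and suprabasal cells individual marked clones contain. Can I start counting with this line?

Yes, go ahead. Low recombination causes trouble when you catalog descendants or exclude a fate, because an inefficient reporter can leave a real lineage unlabeled. That calls for comparing reporters. You are measuring individual marked clones, so your conclusions do not depend on what stayed unlabeled, and heavier labeling would only make neighbors merge.

Keep mTmG and your dose. Take confocal stacks of systematically chosen fields, use a nuclear stain to count basal and suprabasal cells in every isolated clone, and report the distributions for each mouse.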